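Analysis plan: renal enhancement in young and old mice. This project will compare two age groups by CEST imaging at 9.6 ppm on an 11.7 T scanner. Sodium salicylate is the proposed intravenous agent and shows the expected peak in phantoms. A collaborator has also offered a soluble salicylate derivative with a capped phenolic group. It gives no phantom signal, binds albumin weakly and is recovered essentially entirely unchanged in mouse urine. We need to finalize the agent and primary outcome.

Agent. We will use sodium salicylate. A blank phantom can be misleading when the body rapidly unmasks a compound, as esterases do with aspirin. Such a precursor may even outperform salicylate in the kidney. The offered derivative, however, leaves the mouse unchanged. Its phenolic proton is never exposed, so even excellent delivery would produce no salicylate contrast. It needs no imaging arm.

Acquisition. After confirming tolerability at both ages, we will administer 300 mM solution at 100 µL per 22.5 g of body weight. Field maps, unsaturated references and baseline scans will precede dosing. Saturation will last 3 seconds at 6 µT, repeated every 10 seconds and alternating between +9.6 and −9.6 ppm for 65 minutes.

Outcome. We will calculate ST as one minus the +9.6 ppm signal divided by the unsaturated reference. Each mouse contributes its average kidney ST at 30–40 minutes minus its baseline average. We will report the age difference with a 95% Welch confidence interval, and inspect whole curves in case age shifts the peak.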